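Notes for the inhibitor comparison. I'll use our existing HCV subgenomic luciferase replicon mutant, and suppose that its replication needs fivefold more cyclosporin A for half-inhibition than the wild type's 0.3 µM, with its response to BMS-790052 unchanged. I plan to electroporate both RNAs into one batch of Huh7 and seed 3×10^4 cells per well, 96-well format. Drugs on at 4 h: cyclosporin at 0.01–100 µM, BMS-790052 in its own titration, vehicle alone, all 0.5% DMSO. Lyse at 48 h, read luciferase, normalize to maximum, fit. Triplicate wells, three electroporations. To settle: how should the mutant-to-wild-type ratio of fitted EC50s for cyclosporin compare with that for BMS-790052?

Luciferase at 48 h mainly reports how much replicon RNA has accumulated. Cyclosporin A blocks the host cyclophilin A needed for replication, whereas BMS-790052 binds NS5A, so sensitivity to one can shift independently of the other. Normalizing each RNA to its own maximum removes differences in electroporation efficiency and baseline replication.

Cell damage would also lower luciferase, and could compress the ratio if it set in near the mutant's EC50. However, the expected midpoints are 0.3 and 1.5 µM, while cyclosporin toxicity in Huh7 generally becomes appreciable at roughly 10 µM and above. By then even the mutant should have lost around 85–90% of its signal, assuming a slope of one. Toxicity at the top doses will therefore affect only the tails, leaving the midpoints essentially where they are.

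The mutant-to-wild-type EC50 ratio should be about 5 for cyclosporin and about 1 for BMS-790052. The mutant's cyclosporin curve will sit roughly 0.7 log units to the right, while the two BMS-790052 curves will overlap within experimental scatter.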